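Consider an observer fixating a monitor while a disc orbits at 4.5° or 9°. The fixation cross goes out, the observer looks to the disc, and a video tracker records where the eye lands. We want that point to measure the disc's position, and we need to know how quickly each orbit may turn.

Each revolution covers 2πR degrees, so f revolutions per second produce speed v = 2πRf. The eye travels only a fraction g of the radius, empirically about 0.39 + 0.56 exp(−0.010v). Borrowing attention's limit of 2 rev/s would therefore lose roughly 40% at 9°.

Instead, choose g and invert: v_max = −100 ln[(g − 0.39)/0.56]. For 0.85, this is about 20°/s. Hence f_max = v_max/(2πR), or 0.7 and 0.35 rev/s here. Doubling the radius halves the rate. Dependence on v alone is uncertain, so verify that matched speeds give matched gains.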